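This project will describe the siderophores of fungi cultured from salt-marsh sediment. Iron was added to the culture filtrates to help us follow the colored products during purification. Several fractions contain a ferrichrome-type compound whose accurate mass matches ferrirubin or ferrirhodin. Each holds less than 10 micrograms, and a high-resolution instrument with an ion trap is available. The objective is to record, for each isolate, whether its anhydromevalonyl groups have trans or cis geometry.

Such matches arise because siderophores are purified as iron complexes, whose geometric isomers share a formula and also give similar fragments. Distinct pathways emerge once the metal is gone, so all assignments will use iron-free ligands.

After a pilot on one aliquot, fractions will receive excess 8-hydroxyquinoline for 30 minutes at 60 °C, followed by five chloroform extractions and C18 desalting of the aqueous layer. A 52.91 Da decrease will verify iron removal. We will fragment [M+H]⁺ at roughly 35% normalized collision energy and require the pattern to persist when the energy changes.

A trans assignment will require substantial elimination of internal hydroxyornithine (130.074 Da) with the three acyl groups retained, supported by acylhydroxyornithine loss. A cis assignment will require a sparse spectrum consisting chiefly of one, two and three acyl losses of 112.052 Da. Precursor-to-fragment differences, measured near 100,000 resolving power, will separate hydroxyornithine from the minor acyl-plus-water loss (130.063 Da) of cis ligands.

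Results will be reported as MS/MS assignments. These criteria derive from few compounds and are untested on molecules containing both geometries, so intermediate spectra will remain unassigned until standards are run.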